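An iron assay is meant to tell a nanoparticle chemist how much material is producing heat in a magnetic field. But warm citric acid, used as a stabiliser, can etch the particles. The assay counts the dissolved iron, which hardly heats, and so overstates the working mass.

In brain recording, adding up responses at multiples of a slow stimulus rhythm is meant to capture sensation. Ask listeners to rate the sound continuously, and the task adds peaks of its own. Both totals are accurately measured, and both include something extra.

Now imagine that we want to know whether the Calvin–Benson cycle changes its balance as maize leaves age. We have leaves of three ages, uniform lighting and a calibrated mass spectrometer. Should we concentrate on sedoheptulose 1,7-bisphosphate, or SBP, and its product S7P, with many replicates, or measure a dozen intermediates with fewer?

Think of measured SBP as the total iron or the summed peaks, and cycling SBP as the part we want. In maize, SBP can level off near fifteen percent enrichment in ¹³CO₂ while most intermediates exceed seventy-five. The excess may be a pool outside the cycle or a compound masquerading as SBP. Standards won't tell us it is there, and if it varies with age, we would mistake that for regulation.

We can switch off a rating task, but we have no such switch for this excess. So choose the dozen intermediates. Analyse the profile twice, once including SBP and once omitting it, and accept the age effects common to both. Before interpreting SBP:S7P itself, measure what fraction of each compound labels over an hour in ¹³CO₂, at every leaf age.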